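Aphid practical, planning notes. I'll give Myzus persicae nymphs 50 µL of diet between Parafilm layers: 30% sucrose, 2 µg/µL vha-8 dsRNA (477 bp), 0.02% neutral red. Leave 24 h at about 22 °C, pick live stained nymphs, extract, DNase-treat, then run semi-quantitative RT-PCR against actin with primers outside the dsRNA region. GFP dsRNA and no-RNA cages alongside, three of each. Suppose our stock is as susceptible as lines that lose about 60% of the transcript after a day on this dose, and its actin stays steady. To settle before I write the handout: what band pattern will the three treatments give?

Since your primers lie outside the dsRNA region, ingested dsRNA cannot supply a false product, and the DNase deals with genomic DNA. The vha-8 band should therefore follow the aphids' own transcript.

One thing to consider is whether a day with neutral red could damage the dsRNA. The dye binds nucleic acids and can act as a photosensitiser, but binding is reversible and does not itself cut the backbone. At 0.02% it is roughly 0.7 mM, against about 6 mM RNA nucleotides, so it is also well short of neutralising the RNA. To erase the knockdown it would have to disable much of a very generous dose, and an occasional nick still leaves plenty of duplex for Dicer. That is unlikely at 22 °C in ordinary room light.

The PCR cycle number matters more. A 60% loss is a 2.5-fold difference, or only about 1.3 cycles, so reactions run to plateau could look alike. Choose a cycle number for each primer pair at which the control band is still strengthening.

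For the handout, expect actin bands of similar intensity in all nine samples. The vha-8 band should be equally strong with no RNA and with GFP dsRNA, and visibly fainter, though still present and the same size, with vha-8 dsRNA. After normalising to actin, it should be roughly 40% of the control intensity.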